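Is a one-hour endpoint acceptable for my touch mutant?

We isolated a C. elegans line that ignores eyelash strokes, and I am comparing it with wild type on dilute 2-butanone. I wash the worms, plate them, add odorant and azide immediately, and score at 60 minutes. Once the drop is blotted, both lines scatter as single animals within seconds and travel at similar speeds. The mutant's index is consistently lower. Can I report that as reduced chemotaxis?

Yes, you can. The timing concern with touch mutants arises when washing makes them clump, as mec-4 does for roughly 15 minutes, so that they start late on an older gradient. You would then let all strains separate before adding odor. Your lines both scatter within seconds and move equally fast, so they already have equal exposure. Keep your one-hour protocol and your usual index, compare replicate plates from several days, and make sure that solvent-only plates come out near zero. Mention the prompt dispersal in your methods.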